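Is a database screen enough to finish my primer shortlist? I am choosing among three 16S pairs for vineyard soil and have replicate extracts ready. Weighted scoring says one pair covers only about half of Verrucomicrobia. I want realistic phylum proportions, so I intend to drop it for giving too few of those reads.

It might actually give too many. Read share depends on amplification relative to everything else in your soil, which database coverage does not measure. Sequence the same extracts with all three pairs, and quantify Verrucomicrobia, the dominant groups and total bacteria by qPCR. Calculate read share ÷ (group copies/total copies), and favour pairs staying near one, judging both excesses and deficits against replicate variation. Rescore using plain mismatch totals too. They may predict reads better than weighted scores, though evidence is limited. Check major conflicts by shotgun sequencing, because qPCR primers are also imperfect.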